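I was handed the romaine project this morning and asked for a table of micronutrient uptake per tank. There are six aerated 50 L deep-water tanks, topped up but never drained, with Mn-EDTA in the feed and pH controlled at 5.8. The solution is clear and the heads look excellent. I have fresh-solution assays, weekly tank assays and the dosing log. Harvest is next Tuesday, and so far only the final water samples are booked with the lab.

Every manganese measurement here comes from water, and none comes from a plant. Depletion tracks uptake within about 10% for most elements, but in tanks like these it can overstate manganese uptake twofold or more. The chelate, the pH and the healthy heads don't rule that out. Precipitation or microbial oxidation might be responsible, though the cause is unconfirmed.

So I need to book tissue analysis before Tuesday. For each tank, I'll dry, weigh and analyze young leaves, mature leaves and roots separately. Uptake in mg will be the sum of dry mass in kg times concentration in mg/kg. Young leaves alone would read low, since mature ones can be several times richer.

Then I'll add uptake to what remains dissolved and divide by all inputs, including pH-control additions. If most elements recover 90 to 110% and manganese falls short, I'll list its gap as unaccounted for. I can't presume it is in the roots.

Could I just halve the depletion if the lab is full? No, because our missing share might be zero or more than half. I would label that entry an upper bound.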